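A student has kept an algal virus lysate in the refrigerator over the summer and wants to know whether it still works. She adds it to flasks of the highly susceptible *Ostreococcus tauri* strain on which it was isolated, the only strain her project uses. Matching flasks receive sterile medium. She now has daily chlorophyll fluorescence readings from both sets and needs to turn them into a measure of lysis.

Blank-corrected fluorescence is approximately F = kN, where N is cell density and k is signal per cell. If k is similar across flasks, R = F(infected) / F(control) approximates relative cell abundance. Lysis drives R towards zero.

On less susceptible strains, R can stay high even though the virus clears them in soft agarose, so host range surveys need both formats. Here the only strain is the highly susceptible isolation host, on which the formats should agree. Liquid readings suffice. Plot R daily, and accept collapse beside healthy controls as evidence of an active stock.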